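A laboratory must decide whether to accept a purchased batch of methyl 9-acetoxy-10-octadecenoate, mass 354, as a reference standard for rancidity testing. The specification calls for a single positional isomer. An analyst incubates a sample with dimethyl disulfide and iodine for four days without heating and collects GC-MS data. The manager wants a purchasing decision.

1. What should a correct batch produce?

It should give mostly two allylic mono(methylthio) isomers at 354 − 12 = 342, because substitution outweighs ordinary addition. Tris(methylthio) products at 436 stay minor.

2. Would finding two isomers justify rejection?

No. Sulfur enters either end of the allylic unit even in pure material. Check the oxygen position in a separately hydrogenated portion before deciding.

3. Would testing the corresponding free alcohol help?

Yes, it mainly forms the normal bis(methylthio) adduct within a day. Omit subsequent acid hydrolysis, which destroys this adduct and leaves predominantly thioethers.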